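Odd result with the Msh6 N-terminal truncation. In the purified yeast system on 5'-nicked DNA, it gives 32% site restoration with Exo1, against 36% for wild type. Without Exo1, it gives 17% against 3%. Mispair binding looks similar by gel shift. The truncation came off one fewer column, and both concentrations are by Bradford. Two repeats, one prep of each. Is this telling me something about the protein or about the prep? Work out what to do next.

My bet is the protein. Pol delta can restore the site without excision by displacing the nicked strand, and wild-type Msh2-Msh6 suppresses this through its interaction with PCNA. The truncation probably removes the N-terminal PCNA-binding motif, so it would leave that background intact while binding mispairs normally. Still, it skipped a column, and a trace of exonuclease could give similar yields. Two repeats of one prep can't separate these.

First I'll run Pol delta, PCNA, RFC and RPA alone, with each prep, and with both preps plus or minus Exo1. If polymerase alone gives about 17%, I'm probably seeing lost suppression. If it gives about 3%, the truncation prep is adding activity. I'll also check mobility, because displacement leaves a flap that slows one restriction fragment, whereas excision and resynthesis give both expected sizes. Scoring mature product separately will show how much of the truncation's 32% is really repair.

Next is dose, since suppression depends on the ratio of Msh2-Msh6 to PCNA trimer, and Bradford counts contaminants and could overstate the truncation. I'll match the preps by Msh2 band intensity on a Coomassie gel and titrate from a quarter to four times the usual amount. Extra PCNA should bring product back in the wild-type lane without Exo1.

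To check for nuclease, I'll incubate each prep with the nicked substrate, magnesium and ATP under assay conditions, without polymerase or Exo1, and look for excision on a denaturing gel. I'll include homoduplex DNA and an Exo1 positive control. A repair reaction lacking Pol delta will also check for contaminating polymerase.

Either way, I'll run the truncation over the missing column. If the difference survives that and an independent, identically purified pair of preps, I'll believe it and test an Msh6 PIP-box mutant, which should also suppress poorly.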